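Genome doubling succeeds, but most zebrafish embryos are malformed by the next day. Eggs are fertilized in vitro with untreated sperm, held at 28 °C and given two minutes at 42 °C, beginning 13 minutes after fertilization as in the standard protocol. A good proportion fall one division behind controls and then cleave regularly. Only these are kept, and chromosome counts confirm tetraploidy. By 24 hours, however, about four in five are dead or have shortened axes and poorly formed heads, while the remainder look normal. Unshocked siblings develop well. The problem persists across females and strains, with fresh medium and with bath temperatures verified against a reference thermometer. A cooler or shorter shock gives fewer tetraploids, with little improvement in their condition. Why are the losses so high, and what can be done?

The likeliest cause is the timing of the shock. At 13 minutes the pronuclei are still converging, a stage when heat doubles the genome but is poorly tolerated, for reasons that remain unclear. That would fit malformation despite a clean stall and regular cleavage, and explain why milder shocks hardly help.

Try the same two minutes at 42 °C starting at 18 minutes. Tolerance tends to peak in the roughly two-minute gap between pronuclear fusion and the first mitosis, then falls again at 20 to 22 minutes. Sort at 35 to 45 and 50 to 60 minutes, keeping embryos that stall for one cycle at either one or two cells, since both can develop normally.

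The window can shift a little between labs, so split three clutches among no shock and shocks at 13, 16, 18, 20, 22 and 24 minutes. Expect some losses at any timing. Compare normal tetraploids at 24 hours per fertilized egg, and reconfirm ploidy.

If losses persist, stain for chordin or goosecoid at shield stage. Reduced expression supports dorsal damage, perhaps from disrupted transport of dorsal determinants, whereas micronuclei and chromosome bridges on DAPI staining suggest mosaic aneuploidy, which a few spreads can miss. A pressure shock at first mitosis is then the fallback.

Tetraploidy itself is a less likely explanation this early, since a fifth look normal, but expect even good embryos to die by about five days and plan experiments for the first few days.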